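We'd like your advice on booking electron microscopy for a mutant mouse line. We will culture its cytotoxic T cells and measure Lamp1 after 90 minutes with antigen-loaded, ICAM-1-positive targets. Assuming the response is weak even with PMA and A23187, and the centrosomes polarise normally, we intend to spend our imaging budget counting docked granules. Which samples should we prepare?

Hold the booking, because poor target contact can give that same picture. Talin-deficient cells polarise their centrosomes, form fewer conjugates and resist drug rescue. In cultured mouse cytotoxic cells, these drugs alone elicit strong CD69 but limited Lamp1, and robust release against such targets still takes antigen and LFA-1. Results aren't uniform between labs, so measure wild-type Lamp1 with the drugs, both with and without targets. Prepare mutant and wild-type microscopy samples if drugs alone are nearly maximal. If targets contribute much more, count conjugates first, and redirect the budget towards adhesion if the mutant forms fewer.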